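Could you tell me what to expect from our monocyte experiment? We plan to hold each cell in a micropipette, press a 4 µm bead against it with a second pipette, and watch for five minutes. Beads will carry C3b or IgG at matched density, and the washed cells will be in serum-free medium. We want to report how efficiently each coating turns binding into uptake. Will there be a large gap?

Stray serum opsonins would be most people's concern, but your washed cells and medium take care of that. I would think harder about how much encouragement each cell receives. A response can stay at its maximum over a wide range of underlying activity, especially when conditions favour it. In screens for bacterial secretion inhibitors, a gene reporter stays bright with secretion nearly halved, probably because only a severe block dims it.

Your engulfment count could be that unmoving reporter, so I would expect a small gap or none, even if the coatings differ. Neutrophils take both readily from a pipette, perhaps because of the prolonged contact, but leave many bound C3b beads outside in suspension. Whether monocytes do so needs checking.

Use the pipettes to describe mechanics, and get efficiency from shaken samples. Mix ten Atto647-oligonucleotide beads per cell for 10–25 minutes at 37°C, keeping the coating below saturation of uptake. Chill, treat half with 1 µM complementary quencher for ten minutes, and fix. Within each donor, compare the share of mean cell fluorescence protected from quenching, after allowing for the residual glow of free beads.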